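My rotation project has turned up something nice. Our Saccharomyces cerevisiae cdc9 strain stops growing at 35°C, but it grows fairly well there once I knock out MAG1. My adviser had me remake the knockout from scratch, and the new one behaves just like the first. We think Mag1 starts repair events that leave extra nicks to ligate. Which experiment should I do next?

Best answer: Run a Cdc9 western. Ligase mutants accumulate mutations, and faster-growing variants take over, so even separately made knockouts can both end up with heat-stable ligase.

Take permissively grown cultures of wild type, cdc9 alone and your two existing knockouts. Give them about three hours at 35°C, confirm that cdc9 alone has lost its band, and include a loading control. A recovered band means the growth may just reflect more enzyme, so shelve the nick model. Whatever the blot shows, backcross and restore MAG1 to learn whether the knockout is responsible.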